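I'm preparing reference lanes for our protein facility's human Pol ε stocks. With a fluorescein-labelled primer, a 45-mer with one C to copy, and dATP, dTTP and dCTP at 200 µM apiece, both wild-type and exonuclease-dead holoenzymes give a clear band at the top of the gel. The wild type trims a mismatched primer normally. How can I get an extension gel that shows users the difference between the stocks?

The usual first move is to lower the dNTPs, but 80 µM is unlikely to separate these enzymes, and physiological levels can mask proofreading at every base. Change the template instead. Even proofreading-competent Pol ε runs through C about as freely as the dead-exonuclease form, largely by incorporating A.

Use a single template G, drop dCTP, and retain 200 µM of the other nucleotides. With matched polymerase activities and a several-hundredfold DNA surplus, compare 100 × full-length / (full-length + stalled). Wild type should score lower. Results elsewhere are inconsistent, so test this yourself, trying A and T too.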